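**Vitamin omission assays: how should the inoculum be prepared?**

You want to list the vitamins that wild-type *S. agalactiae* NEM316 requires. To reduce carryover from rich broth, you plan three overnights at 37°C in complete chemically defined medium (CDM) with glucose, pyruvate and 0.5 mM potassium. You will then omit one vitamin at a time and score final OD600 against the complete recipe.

**Problem.** Those overnights also select mutations in *fabT*, the gene for the fatty acid synthesis repressor. Even with a normal-looking control, you may be scoring a mixed population.

**Diagnosis.** Passage triplicates in CDM and in Todd Hewitt (TH). Sanger-sequence *fabT* from the stock and from passages one and three, using whole-culture pellets because single colonies can hide mixtures. Inspect for doubled or overlapping peaks.

**Action.**

- If every trace is clean, the planned preculture is reasonable.
- If the stock or TH cultures carry mutants, begin again from a verified colony.
- If mutants are confined to CDM, try TH preculture first. Refresh three independent TH overnights to an OD600 of about 0.4 and reserve pellets. Wash twice in the appropriate omission medium to reduce vitamin carryover, then inoculate omission and complete media at about 0.05.

**Confirmation.** The benefit of switching late has not been demonstrated, so sequence the cultures that grow and compare them with the reserved pellets. Assign vitamin requirements from runs whose endpoint traces still read as wild type.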